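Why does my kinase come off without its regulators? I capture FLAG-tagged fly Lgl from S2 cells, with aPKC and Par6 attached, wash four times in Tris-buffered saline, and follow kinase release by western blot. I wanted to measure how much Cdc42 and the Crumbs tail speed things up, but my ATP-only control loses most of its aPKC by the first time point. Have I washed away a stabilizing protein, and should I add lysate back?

Best answer: You may have washed away ADP. A stalled kinase can hold ADP from its last phosphate transfer, and regulators may control its slow departure. Washing empties the pocket, letting ATP bypass that step.

Before adding lysate, preincubate half your beads with 10 µM ADP and 10 mM MgCl₂, and half with magnesium alone. Lengthen loading until ATP-only release stops falling. Without washing again, add buffer, 100 µM ATP, regulators, or both. Loaded beads should need both for rapid release. If loading changes nothing, look for your missing protein.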